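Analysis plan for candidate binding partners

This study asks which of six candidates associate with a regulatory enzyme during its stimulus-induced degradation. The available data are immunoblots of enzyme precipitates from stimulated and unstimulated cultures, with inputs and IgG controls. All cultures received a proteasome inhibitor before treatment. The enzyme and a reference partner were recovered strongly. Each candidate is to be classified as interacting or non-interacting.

No culture was free of proteasome inhibitor. Such drugs can diminish a true interaction while strengthening the controls, so negatives will provisionally be labeled "undetected in proteasome-inhibited cells."

Because support for this effect is sparse, we will test it directly. An inhibitor-free time course of bait and partners will set a short stimulation period. Each negative candidate will then be reassayed in four parallel arms, crossing stimulus with inhibitor. Binding will be calculated as (partner signal − background) / precipitated bait signal. No candidate will be rejected without the inhibitor-free result.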